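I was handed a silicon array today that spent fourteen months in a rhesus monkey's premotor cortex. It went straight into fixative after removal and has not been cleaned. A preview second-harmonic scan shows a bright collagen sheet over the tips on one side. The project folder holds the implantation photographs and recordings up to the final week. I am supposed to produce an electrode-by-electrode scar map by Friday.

My first impulse is to threshold the collagen, but that assumes it grew around the tips in the brain. Healthy pia is bright in these images too, and it could have peeled away with the array. I might label that entire side as scar because of something that happened during removal. Masking vessels would leave the membrane in my count and discard my best evidence of its origin.

I will work in this order.

1. I need one photograph of the cortex before insertion and another showing the seated array's position and orientation.

2. I will tile the whole uncleaned device, using side views to locate tissue at the base, shanks, and tips.

3. The key step is to trace vessel walls in the tip-facing view, mirror the tracing, and lay it over the earlier photograph using the electrode grid. If the paths agree, original pia is present. Support for this test is slim, so I will check that sliding and turning the tracing spoils the agreement.

4. A match could also mean those tips never pierced the pia, so I will pull their recordings. Large spikes would support penetration, with the membrane moving later. I need the final sessions too, since meningeal growth can slowly lift an array. Weak signals would leave me undecided.

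5. Prompt fixation lets me add a nuclear stain. Densely cellular collagen running down from the base without clear vessels would suggest new growth, which can coexist with pia.

6. I will map adherent tissue as pial, probably fibrotic, or unresolved. Pia stays out of the scar score, and I will repeat the summary with and without unresolved electrodes.

If the photographs prove unusable or I find no vessels, Friday's map will show collagen-rich adherent tissue whose origin and position in vivo are undetermined.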